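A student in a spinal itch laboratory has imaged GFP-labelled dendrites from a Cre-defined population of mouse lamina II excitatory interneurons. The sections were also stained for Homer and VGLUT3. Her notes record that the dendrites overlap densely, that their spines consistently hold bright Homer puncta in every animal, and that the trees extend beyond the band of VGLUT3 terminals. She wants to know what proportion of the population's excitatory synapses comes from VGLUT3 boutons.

**1. The usual approach treats each Homer punctum on a filled dendrite as an excitatory synapse. When is that flawed?**

It fails when the chosen cell type has synapses with too little Homer staining to see. Mouse dorsal horn GRPR neurons are such a type, and their spines often appear blank even though nearby synapses are bright and Homer1 mRNA is normal. Totals then come out low, and input proportions may be skewed either way. Those cells call for Cre-dependent viral PSD95-tagRFP together with the fill.

**2. Does that flaw affect this student's material?**

Her notes indicate that it does not. The spines of the labelled cells themselves consistently hold bright puncta, which is the check each new population needs. She can go ahead with Homer and the images she already has. Introducing tagged PSD95 would cost more animals and risk changing synapse size or number, with no detection problem to solve.

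**3. How should she obtain the proportion?**

First, she hides the VGLUT3 channel so that it cannot influence which puncta she chooses.

Second, she identifies Homer puncta within GFP-filled spines and shafts. As the dendrites overlap, she overlays a 3 µm grid and takes one punctum per square by a fixed rule, such as the one nearest the lower right corner. She collects at least 100 per region, using several regions and sections for each mouse.

Third, she restores the VGLUT3 channel and divides the number of selected puncta apposed to a labelled bouton by the number selected.

Finally, she accounts for where she sampled. If her regions lay only inside the VGLUT3 band, she calculates

overall proportion = proportion within the band × share of all the cells' puncta lying in the band.

The result describes the population. Synapse totals for individual neurons would require sparser labelling and reconstruction.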